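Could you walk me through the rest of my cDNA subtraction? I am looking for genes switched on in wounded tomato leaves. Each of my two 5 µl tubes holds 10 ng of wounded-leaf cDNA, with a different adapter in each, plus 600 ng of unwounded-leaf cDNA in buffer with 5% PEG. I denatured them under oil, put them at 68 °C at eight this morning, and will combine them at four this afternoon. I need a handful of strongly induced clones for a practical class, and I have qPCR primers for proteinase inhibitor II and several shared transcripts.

You can carry on with the standard procedure in your present buffer. The second hybridization needs a PEG increase when the first has run long, beyond roughly 18 hours, because annealing has then nearly stopped and too few hybrids with both adapters may form. Yours will have run for eight hours, which should leave enough single strands. It gives moderate enrichment, and that suits a search for a few strongly induced genes.

1. At four, combine the two samples, keeping them at 68 °C as far as you can. Do not denature them again, since that would release the shared sequences you have just captured.
2. Make sure oil covers the mixture, and leave it at 68 °C for about 24 hours. Complementary strands from the two tubes will pair during this time.
3. Dilute the reaction in your protocol's dilution buffer, and freeze what you do not need immediately.
4. Put an aliquot into the PCR mix and let the polymerase fill in the ends before the first denaturation. This creates the primer binding sites.
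5. Run the primary PCR with the outer primer, dilute the product, and amplify again with the nested pair. Include a no-template control.
6. Examine the products on an agarose gel. Look for a smear, possibly with some bands, and an empty control lane.
7. Compare equal amounts of library and starting cDNA by qPCR, making sure that each amplicon lies within a single restriction fragment. Proteinase inhibitor II should rise, while abundant and rare shared transcripts should settle at similarly low levels.
8. Clone the product, pick colonies, and screen the inserts with probes from wounded and unwounded leaves. Some shared clones are normal, so pick more than you need.
9. Sequence the clearest positives and confirm their induction in independent RNA before giving them to the class.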